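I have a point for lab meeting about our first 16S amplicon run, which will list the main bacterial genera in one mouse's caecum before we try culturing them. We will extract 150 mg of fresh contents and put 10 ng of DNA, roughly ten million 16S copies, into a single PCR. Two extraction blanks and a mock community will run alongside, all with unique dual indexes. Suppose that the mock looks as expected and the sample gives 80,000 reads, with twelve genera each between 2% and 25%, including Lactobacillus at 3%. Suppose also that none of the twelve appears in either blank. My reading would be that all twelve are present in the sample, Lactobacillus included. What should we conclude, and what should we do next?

The claim to be tested is that twelve genera are present in one caecal sample, with Lactobacillus at 3% as the named case.

Fresh caecal contents are densely populated, so 150 mg brings far more bacterial DNA into extraction than reagents normally contribute. Lysis may under-recover tough cells, but that changes proportions or hides genera without creating them. At the PCR, 3% of ten million copies is roughly 300,000 templates. Even allowing for severalfold amplification bias, this is far above the tens to thousands of copies typical of reagent contamination. Both blanks also lack all twelve genera, so that explanation fails.

During amplification, a single reaction could drift by chance if templates were scarce, but they are plentiful here. Chimeras and polymerase errors mostly yield rare variants, and are unlikely to build a false genus at several percent. The correct mock result also argues against a serious fault in amplification or classification.

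On the sequencer, reads could be assigned to the wrong library, which is worth considering because mock communities often contain Lactobacillus. However, 3% of 80,000 is 2,400 reads, far beyond the misassignment expected with unique dual indexes, and widespread leakage should have reached the blanks. Even the 2% level corresponds to 1,600 reads, so counting noise is negligible.

Finally, DNA can come from dead cells or cells passing through from higher in the gut. That could affect what grows, but it does not contradict presence in the sample, and viability is what the planned culturing will address. Lactobacillus is also, as general background, an ordinary inhabitant of mice. Having only one animal is no weakness when the claim concerns only that animal.

None of these alternatives survives. All twelve genera, Lactobacillus included, can be reported as present with high confidence, with the percentages describing shares of reads. The next step is to proceed to culture, using the list to choose media and conditions, with no further sequencing or confirmation.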